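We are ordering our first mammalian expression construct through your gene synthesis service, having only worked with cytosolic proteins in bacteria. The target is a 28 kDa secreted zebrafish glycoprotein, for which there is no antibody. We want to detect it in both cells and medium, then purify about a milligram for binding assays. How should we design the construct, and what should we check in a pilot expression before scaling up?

I would order a human codon-optimised gene in a CMV vector, with a Kozak sequence, the native signal peptide, and a short linker and Twin-Strep tag before the stop codon. That tag handles both blotting and gentle purification. If the C terminus is processed or involved in binding, put the tag just after the signal cleavage site, never before the signal peptide.

For the pilot, transfect HEK293 cells with about 2 µg DNA per six-well plate well, including an empty-vector control.

1. Change to serum-free medium the next day, and collect cells and medium at 48 and 72 hours.
2. Blot equal proportions of each, concentrating the medium if necessary. If secretion is poor, try an Ig kappa signal peptide or 30 to 32 °C, which may help a fish protein fold.
3. Digest with PNGase F and Endo H. Expect a band above 28 kDa that PNGase F shifts down, with the secreted form usually Endo H resistant.
4. Compare reducing and non-reducing lanes for disulfide-linked aggregates.
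5. Trial the purification and test binding. Biotin in medium competes for standard Strep-Tactin, so block it with avidin or use Strep-Tactin XT.

Scale up in suspension HEK293 cells according to recovered yield. At 2 mg per litre, one litre leaves enough margin for a final size-exclusion step.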